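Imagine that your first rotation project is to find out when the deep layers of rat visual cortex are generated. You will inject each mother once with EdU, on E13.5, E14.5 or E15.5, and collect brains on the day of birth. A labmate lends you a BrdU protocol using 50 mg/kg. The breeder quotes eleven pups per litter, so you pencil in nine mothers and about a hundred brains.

Now, who produced those litters of eleven? Untreated mothers did. EdU is harder on dividing cells than BrdU, and just one injection above roughly 25 mg/kg can leave fewer pups at delivery. You may be tempted to buy more mothers, but change what is in the syringe first. Click detection is sensitive enough to show neurons clearly at 10 to 25 mg/kg, where litters are barely affected. So begin at 25. That boundary rests on thin evidence, which is why you compare your earliest litters with untreated ones, and go down toward 10 if pups are scarce and staining is strong.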